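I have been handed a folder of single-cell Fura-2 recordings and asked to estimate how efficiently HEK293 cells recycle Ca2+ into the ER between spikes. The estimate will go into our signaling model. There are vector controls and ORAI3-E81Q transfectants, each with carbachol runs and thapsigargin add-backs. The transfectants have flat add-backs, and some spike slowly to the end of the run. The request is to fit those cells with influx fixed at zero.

The recycling estimate rests on that zero, and I cannot get it from these files. A flat add-back tells me only that entry is below what Fura-2 resolves. A trickle through incompletely silenced channels could still top up the ER between spikes. If I forbid influx, the fit will credit that supply to recycling and make the cells look better at retaining Ca2+ than they are.

Before fitting, I need the following work done.

1. I will request vector, E81Q and ORAI triple-knockout recordings made together in 2 mM Ca2+, with similar mutant expression across coverslips and a carbachol dose at which most controls oscillate. The knockouts define zero entry, and I expect them to stop within a few spikes.
2. Most importantly, I will have spiking E81Q cells exposed to 5 µM Gd3+. If they fall silent while the knockouts are unaffected, they were probably drawing on outside Ca2+.
3. Runs without Gd3+ should end with thapsigargin, giving me maximal entry for each cell I fit.
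4. I will separate repeated spikes that return to baseline, plateaus holding at least 25% of the initial peak for five minutes, and nonresponses of at most one spike. I want all three fractions per coverslip, plus frequency among oscillators, because reduced entry can move plateau cells into the oscillating class.
5. For groups that run down, I will ask for a repeat in 1 mM Gd3+ to block both entry and extrusion. Recovery would indicate working release and reuptake.

I will fix influx at zero only for the zero-entry recordings. For E81Q it stays a free parameter unless those cells match the reference, and I will label its value as inferred, since nothing here measures it directly. Any NFAT output in the model needs its own data, because cells can spike without moving NFAT into the nucleus.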